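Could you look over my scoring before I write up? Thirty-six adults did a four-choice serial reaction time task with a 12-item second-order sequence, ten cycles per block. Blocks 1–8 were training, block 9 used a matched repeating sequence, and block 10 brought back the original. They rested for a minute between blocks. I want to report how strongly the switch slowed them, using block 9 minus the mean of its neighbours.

That contrast probably loses part of the slowing twice. Participants begin adapting by the second or third cycle, so most of block 9 comes after the sharpest disruption. Block 10 then starts slowly while they readjust, lifting your reference level.

Commit to trials 3–26 and 97–120 as your windows, since the first two targets cannot be predicted. Then compute everyone's median correct reaction time per cycle and draw the group curve through blocks 8–10.

Make initial cost your headline result: block 9's early median minus block 8's late median. If those rests visibly change how training blocks begin, compare the two early windows instead.

Next, quantify adaptation as block 9's early-minus-late difference less block 8's. Present recovery in block 10 as a third result, and use only cycles 4–10 there for any drift correction.

Finally, calculate the whole-block cost against a comparable baseline. Its shortfall from the initial cost estimates how much pooling hid. That check matters because these windows have not been validated for reaction times. If block 9 is flat, lead with the steadier whole-block figure.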